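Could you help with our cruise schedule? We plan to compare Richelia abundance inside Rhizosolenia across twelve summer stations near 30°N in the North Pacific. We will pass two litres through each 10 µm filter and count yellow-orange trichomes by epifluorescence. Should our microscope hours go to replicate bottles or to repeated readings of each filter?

That depends first on whether a count based on one signal catches everything you want. Such counts run low when some of the target takes an unresponsive form. A silver-based tissue stain, for instance, misses metals in brain, probably because it develops only certain inorganic deposits. In your waters, Richelia inside Hemiaulus hauckii can fluoresce red and vanish on filters, so that live cells must be crushed on glass.

Your host, however, is Rhizosolenia, whose symbionts do show orange on filters. Count them directly as planned, and divide by the volume filtered. Spend the hours on independent bottles, say three per station, because rereading a filter tells you nothing about variation in the water.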